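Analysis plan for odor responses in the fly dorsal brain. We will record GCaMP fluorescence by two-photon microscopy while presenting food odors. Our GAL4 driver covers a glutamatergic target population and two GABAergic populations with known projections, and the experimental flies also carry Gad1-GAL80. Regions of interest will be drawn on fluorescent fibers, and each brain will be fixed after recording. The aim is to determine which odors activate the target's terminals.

Both GABAergic populations will count as possible signal sources until counterstained brains show that they lack GCaMP. Genotype alone is insufficient, because Gad1-GAL80 may leave an entire Gad1-expressing group unrepressed, and its responses would then be credited to the target.

We will stain each brain with anti-GFP and anti-GABA and identify every labeled soma by position and staining. Fibers matching any surviving unwanted population will be excluded first. The remainder will be provisionally scored as target, with inseparable overlaps left unassigned. We will confirm terminal locations and responses using an independent, narrower driver checked the same way.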